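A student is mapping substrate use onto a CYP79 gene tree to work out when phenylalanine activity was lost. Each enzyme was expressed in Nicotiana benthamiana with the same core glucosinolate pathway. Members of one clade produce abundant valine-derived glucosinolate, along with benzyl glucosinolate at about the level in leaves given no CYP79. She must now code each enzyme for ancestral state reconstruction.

1. Most people would subtract the control and code "absent". Why is that risky?

Active CYP79s can suppress host background, so the benzyl product could be wholly enzymatic and the inferred loss false.

2. What should she enter?

She should code "unknown" and report raw amounts beside two controls, one lacking a CYP79 and one with an active enzyme that ignores phenylalanine. Comparing them checks for suppression, which remains little studied.

3. What must precede dating a loss?

She needs microsomal phenylalanine assays and results with both core pathways, because partner genes shape the profile.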